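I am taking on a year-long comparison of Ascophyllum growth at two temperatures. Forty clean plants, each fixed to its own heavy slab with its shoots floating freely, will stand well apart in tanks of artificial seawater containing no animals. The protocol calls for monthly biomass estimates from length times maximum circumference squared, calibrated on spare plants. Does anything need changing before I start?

I would reconsider that girth on a shore where mussels settle, since field experience suggests they inflate it and make shoots liable to break during separation. There I'd record circumference near the holdfast from the beginning.

These tanks have no source of mussels, though, and the shoots float apart, so I can gather them easily. Switching to the base would roughly double my scatter on the log scale for no benefit. I'll keep length × maximum circumference², calibrate it on the spare plants, and follow the protocol as written.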